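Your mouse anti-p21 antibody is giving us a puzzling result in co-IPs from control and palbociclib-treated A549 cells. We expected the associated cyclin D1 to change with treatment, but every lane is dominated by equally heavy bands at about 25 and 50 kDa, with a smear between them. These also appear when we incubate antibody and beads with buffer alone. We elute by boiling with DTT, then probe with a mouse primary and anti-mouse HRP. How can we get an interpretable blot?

Those bands are the heavy and light chains of the IP antibody, as your buffer-only control shows. Boiling with DTT releases them, and the anti-mouse HRP detects both, obscuring cyclin D1 at about 36 kDa.

I'd try these fixes in order:

1. Probe with a rabbit anti-cyclin D1 and an anti-rabbit HRP cross-adsorbed against mouse IgG. Use a fresh blot if possible, since stripping often leaves signal behind.
2. If you need to keep the mouse primary, use a secondary that prefers native IgG, such as TrueBlot or VeriBlot, and keep the samples fully reduced and boiled. A directly HRP-conjugated primary also works. Light-chain-specific secondaries are less useful because the remaining band lies close to p21.
3. If background persists, crosslink the antibody to the beads with BS3 or DMP and elute with 0.1 M glycine, pH 2.5, neutralizing immediately with Tris. Check that it still captures p21.

Use just 1 to 2 µg antibody per 500 µg lysate, and run a 12% gel with 5% input, an isotype control and your buffer-only control. That last lane should now be clear around 36 kDa.

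Blot for p21 too, ideally with a rabbit antibody, and normalize cyclin D1 to the p21 recovered. Palbociclib can change the abundance of either protein, which could otherwise look like altered binding.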